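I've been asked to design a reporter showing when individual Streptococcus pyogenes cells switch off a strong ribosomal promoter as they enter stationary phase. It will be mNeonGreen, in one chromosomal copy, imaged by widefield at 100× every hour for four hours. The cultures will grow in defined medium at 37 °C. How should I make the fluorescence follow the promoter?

I need a signal that disappears, yet I have little means of making extra. Whatever clears a reporter after production stops also clears it during production, so a quicker response is paid for in starting brightness. A bargain struck in one organism may cost far more in another.

My instinct would be the ssrA tag ending in ASV, the E. coli compromise. In S. pyogenes, though, it leaves single-copy mNeonGreen almost invisible by widefield. That is much dimmer than its decay rate predicts, and nobody knows why. Active cells would look switched off from my first image.

So I'll use the species' own full ssrA tag with its last three residues changed to LDD. Although often treated as non-degradable, it loses about half its signal within three hours of a translation block here, and the cells stay visible. I'll put untagged and promoterless controls at the same site, and confirm that growing cells clearly exceed the promoterless ones at about 300 ms. Then, provided the strain is susceptible, I'll calibrate decay with 100 µg/mL spectinomycin against water, both during growth and at arrest.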